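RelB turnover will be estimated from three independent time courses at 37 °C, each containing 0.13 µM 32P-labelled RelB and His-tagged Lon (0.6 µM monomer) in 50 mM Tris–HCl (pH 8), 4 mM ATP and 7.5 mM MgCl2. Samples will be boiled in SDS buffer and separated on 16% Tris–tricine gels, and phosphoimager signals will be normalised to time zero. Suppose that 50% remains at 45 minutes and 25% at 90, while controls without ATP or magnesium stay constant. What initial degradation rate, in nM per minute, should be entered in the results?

The phosphoimager measures radioactivity remaining in the RelB band, so the signal could fall through removal of the phosphate label, adsorption to the tube or a contaminating protease, as well as through Lon activity. If Lon were inactive and one of these were responsible, loss should also occur without ATP. A magnesium-dependent phosphatase, for example, would still work in that control. Both controls stay constant, so these routes are too small to explain a 75% loss, and ATP-dependent proteolysis is the reasonable reading.

ATP depletion and the accompanying inhibition by ADP deserve a check, since there is no regenerating system. At a rough turnover of 10 to 30 ATP per monomer per minute, 0.6 µM Lon would consume about 0.5 to 1.6 mM in 90 minutes. That leaves ample ATP, although the ADP could in principle slow the enzyme. The time course tests this directly. Substantial progressive inhibition would make the second halving take longer than the first, yet both take 45 minutes. There is therefore no sign of slowing large enough to affect the estimate.

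The equal halving times support first-order decay. Lon is present at about 0.1 µM hexamer, close to the substrate concentration, so the result should be treated as an observed rate under these conditions and not as a maximal velocity. The rate constant is ln 2 divided by 45 minutes, or 0.0154 per minute. Dividing the 65 nM lost by 45 minutes would give 1.4 nM per minute, but that is an average over an interval in which the rate has already halved.

The initial rate is the rate constant multiplied by the starting concentration, 0.0154 per minute × 130 nM. The value to enter is about 2.0 nM per minute, with a half-life of 45 minutes at 0.6 µM Lon monomer.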